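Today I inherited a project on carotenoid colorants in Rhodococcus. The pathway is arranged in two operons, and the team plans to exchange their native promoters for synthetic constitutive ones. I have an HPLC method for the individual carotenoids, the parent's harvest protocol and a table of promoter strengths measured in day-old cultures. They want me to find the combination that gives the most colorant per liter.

That table tells me how strong each promoter is at one culture age. It cannot tell me when production will start, how long it will last or whether the operons will be balanced. In Streptomyces, nominally constitutive ermEp1 derivatives can delay production and then sustain it for days. Support for that is slim even there, so I will allow for a shift in Rhodococcus without assuming its size.

1. I will vary both promoters together, preserving the −10 and −35 boxes, in a host that tolerates the pigments. I will screen about a hundred clones late, provisionally near 90 h, because the parent's harvest time could miss slow starters.

2. I will follow the best clones and the parent in triplicate, since this is the step most likely to change my choice. I will measure dry biomass and each carotenoid every 12 h for at least 96 h, adding samples between 12 and 30 h and extending that window if growth is slow. Onset lies between the last sample without product and the first with it. I will continue to a plateau and assign harvest times strain by strain.

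3. I will put every native and selected synthetic promoter ahead of a reporter in our host and production medium. At the same time points, I will calculate (sample activity − promoterless activity) / dry biomass. This separates how strongly a promoter works from when it works. Transcript measurements will confirm expression in the pathway itself.

4. I will pick the strain by colorant at its own harvest time, and compare it with strains carrying each replacement alone. Driving both operons hard may lower the total, so unequal pairs stay in contention. I will also inspect the carotenoid mixture, because later production may draw on different precursor pools and alter the shade.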